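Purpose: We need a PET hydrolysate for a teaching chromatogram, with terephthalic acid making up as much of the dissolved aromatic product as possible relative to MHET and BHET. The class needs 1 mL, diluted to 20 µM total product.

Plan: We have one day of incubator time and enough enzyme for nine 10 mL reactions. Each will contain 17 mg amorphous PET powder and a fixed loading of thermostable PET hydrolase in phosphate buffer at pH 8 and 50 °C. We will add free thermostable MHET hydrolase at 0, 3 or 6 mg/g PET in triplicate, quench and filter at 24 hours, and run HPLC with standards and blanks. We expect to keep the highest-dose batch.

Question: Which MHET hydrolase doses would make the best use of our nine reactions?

Our 17 mg of PET in 10 mL would give about 8.8 mM aromatic product if fully hydrolysed. The class needs only 20 µM, so roughly a quarter of one percent conversion is enough. With amorphous powder and a thermostable enzyme working for 24 hours, we should exceed that comfortably and can choose a batch on composition alone.

The PET hydrolase will release mainly MHET and terephthalic acid, with some BHET that it can itself cleave to MHET. The second enzyme converts MHET to terephthalic acid and ethylene glycol. Nothing in the mixture should consume terephthalic acid, and reforming esters is unfavourable in dilute aqueous solution. At pH 8 the product is a soluble dianion, so it should stay in the liquid during incubation. We therefore expect more MHET hydrolase to raise its share or leave it at a plateau.

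The highest dose could have a cost if the added protein coats the PET and hinders the PET hydrolase. That would matter if we wanted maximum yield, but we could lose most of our yield and still have plenty to dilute. Slower release of fresh MHET would, if anything, improve the final proportion. Likewise, any larger fragments left with the powder are removed by filtration and do not count towards the dissolved product.

Acid released by hydrolysis could lower the pH if our buffer is weak, and the MHET hydrolase could lose some activity overnight, although its thermostability makes that less likely. Either might leave some MHET behind, which our HPLC will show. Because we analyse the quenched, filtered material against standards, any losses during workup are already reflected in the composition we use to choose the class sample.

The zero dose shows what the second enzyme adds, and the other two show whether the benefit is levelling off. We are fairly confident that 6 mg/g will be best or tied with 3 mg/g, and a finer series would do little for a teaching chromatogram. We should run 0, 3 and 6 mg/g in triplicate as planned and keep the batch with the highest terephthalic acid fraction.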